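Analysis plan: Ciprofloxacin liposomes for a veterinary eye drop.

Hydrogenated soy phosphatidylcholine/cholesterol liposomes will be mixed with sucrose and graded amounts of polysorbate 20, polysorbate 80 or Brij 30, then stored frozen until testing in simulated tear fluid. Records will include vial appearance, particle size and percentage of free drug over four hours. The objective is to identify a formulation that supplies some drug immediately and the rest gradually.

Physical acceptability will be decided first. Vials showing deposits or increasing turbidity, on thawing or thirty minutes later, will be reported as failures and excluded from curve fitting. Sucrose does not guarantee protection. Polysorbate 80 is expected to cause agglomeration, while polysorbate 20 and Brij 30 are expected to pass.

Candidates will not be ranked by total free drug at a single time, since that confuses leakage during freeze-thaw with continuing release. Two endpoints will be used. The burst is R0, the percentage free at time zero after thawing. Subsequent release is 100 × (R30 − R0)/(100 − R0), where R30 is the percentage free at thirty minutes.

Both endpoints will be compared with unfrozen and surfactant-free frozen controls. Compatible surfactants should chiefly enlarge the burst. Freezing crystallizes the encapsulated ciprofloxacin and lowers its dissolved concentration, so the remainder should release at around half the unfrozen rate. Surfactant concentration will therefore be selected on post-thaw R0.

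These expectations rest on sparse evidence in serum, and the controls will establish whether they hold in tear fluid.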